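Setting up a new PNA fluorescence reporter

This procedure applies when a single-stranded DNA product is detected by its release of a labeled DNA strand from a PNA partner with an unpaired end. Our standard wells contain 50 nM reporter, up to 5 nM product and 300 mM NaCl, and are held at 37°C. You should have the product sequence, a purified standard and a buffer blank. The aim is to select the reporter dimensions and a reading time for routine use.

1. Give the PNA a ten-base toehold. All-DNA reactions level off near six bases, but displacement from PNA keeps gaining speed through ten.
2. If the PNA must be shorter, trim the duplex while keeping it stable. This costs little speed, whereas each lost toehold base costs up to about twofold.
3. Pair it with natural D-DNA, because L-DNA leaves more slowly. Avoid purine-rich or self-complementary PNA, which may aggregate or fold.
4. Budget for k between 3 × 10⁴ and 10⁵ M⁻¹s⁻¹, since the familiar 10⁶ is at least tenfold too hopeful. At reporter concentration R = 50 nM, t90 ≈ 2.3/(kR) gives about 8 to 26 minutes to reach 90% signal.
5. Record the standard every 30 seconds for an hour or more. Determine full signal separately, because a slow rise can resemble a plateau.
6. Fit F(t) = F₀ + A[1 − exp(−k_obs·t)], take k = k_obs/R, and verify that doubling R doubles k_obs. Base routine timing on this value, because the planning range comes from few sequences and one set of conditions.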